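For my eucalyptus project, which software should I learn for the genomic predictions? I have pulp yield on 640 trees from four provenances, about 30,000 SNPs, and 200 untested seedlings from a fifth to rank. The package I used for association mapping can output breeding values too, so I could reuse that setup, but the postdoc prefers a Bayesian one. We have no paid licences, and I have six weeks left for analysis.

I'd learn rrBLUP in R and use GBLUP. It is free, handles 640 trees in seconds to minutes, and usually matches Bayesian methods for polygenic traits like pulp yield. Your association package is also fine if it does GBLUP, but don't copy the setup unchanged: start with the intercept as the only fixed effect. Fixed provenance or principal component covariates can remove useful genetic signal or extrapolate badly, harming the ranking even within a new provenance. This doesn't happen in every dataset, so check it in step 2.

1. In the first two weeks, adjust phenotypes for site, block and age as needed, keeping provenance differences in. Filter SNPs at about 90% call rate and 1 to 5% minor allele frequency, then build one relationship matrix for all 840 trees with A.mat.
2. In week three, use kin.blup and leave out each provenance in turn, with and without those covariates, keeping them only if they consistently help. Judge by the correlation within the omitted provenance, because random cross-validation will flatter your prospects for the fifth and can hide harm from the covariates.
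3. In week four, try BayesB in the free BGLR package on the same splits, with about 30,000 iterations and 5,000 burn-in. Switch only if it consistently wins, which is likeliest if your mapping found large effects.
4. Keep the last fortnight for ranking and writing.

Expect modest accuracy in the new provenance. If validation is weak, use the ranking only to choose a generous shortlist for field testing.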